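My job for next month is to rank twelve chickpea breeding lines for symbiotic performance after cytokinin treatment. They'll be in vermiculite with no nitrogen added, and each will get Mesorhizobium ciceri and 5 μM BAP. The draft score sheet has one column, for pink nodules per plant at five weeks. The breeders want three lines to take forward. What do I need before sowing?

The numbers in that column can come from two processes. Rhizobia make infected nodules, and BAP makes uninfected pseudonodules that go pink inside with age. That colour is a consistent sight, though it has no numbers behind it, and I can't assume every line will show it. I could end up promoting a line for making pseudonodules.

So I need sections, and I need three extra groups per line: BAP without inoculum, solvent without inoculum and solvent with inoculum. I'll halve mature structures, log the colour, set some in 3% agarose and cut 100 μm slices for 0.05% toluidine blue at pH 4.4. Big, dark purple cells will count as infected, and smaller cells with clear interiors will mean a pseudonodule.

For the ranked plants, I'll draw structures at random and multiply each plant's total by its infected share. I have no assurance of how well that performs when both kinds share a root, so near ties deserve more sectioning.

If any line has pink structures without infected cells, I'll rank all twelve by sections.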